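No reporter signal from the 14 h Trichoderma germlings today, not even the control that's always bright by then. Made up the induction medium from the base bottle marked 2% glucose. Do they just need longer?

Probably not, as the likely cause is that 2% glucose. Assuming this is a cellulase-type reporter such as cbh1, glucose represses it through CRE1 even with inducer present, which would explain the dark control. Signal might appear once the glucose runs out, but by then you would have tangled mycelium and no fair comparison with earlier runs.

1. Make fresh induction medium from carbon-free base with your usual inducer, typically 1 to 2 mM sophorose or 1 to 2% lactose. A glucose test strip on today's medium will quickly confirm the mix-up.
2. To salvage today's germlings, wash them twice in carbon-free base and resuspend in the correct medium. Keep a little of the control in the old medium for comparison, and look hourly from about 3 hours. Sophorose should give signal within several hours, while lactose is slower.
3. Start fresh spores in the correct medium now as well. Use these for sorting or quantitative work, because the rescued germlings will be older and larger.

If only the washed control lights up, glucose was the culprit. If the fresh control is also dark at 14 hours, replace the inducer stock and check the instrument settings with a known fluorescent sample. It is worth shelving the carbon-free base separately, since the two bottles look identical.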